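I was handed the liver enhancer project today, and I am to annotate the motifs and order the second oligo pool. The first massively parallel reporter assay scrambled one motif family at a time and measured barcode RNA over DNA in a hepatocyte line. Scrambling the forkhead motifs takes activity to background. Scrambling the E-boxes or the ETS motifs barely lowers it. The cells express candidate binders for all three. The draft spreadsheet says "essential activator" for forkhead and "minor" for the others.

What else would produce these counts? The forkhead sites could be holding off a repressor. Scrambling them would let it silence the enhancer, while scrambling the repressor's own sites would do little, since it was already blocked. So the "minor" motifs are my suspects, particularly any whose binders repress elsewhere. More barcodes on the singles cannot settle this, and I am changing all three labels to unresolved.

The new pool needs forkhead plus E-box and forkhead plus ETS scrambles, odd as it feels to mutate a dead construct further. I will include the intact sequence and the singles, normalize to shared controls, and check that no scramble disturbs an overlapping motif.

For each suspect I will calculate its single minus intact, then its double minus the forkhead single. A first difference near or just below zero with a clearly positive second means that the forkhead sites counter repression, though they may activate too. Two positive differences would indicate an ordinary repressor. If neither double recovers, I can write "plausible activator," noting that I tested only two partners.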